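A β-galactosidase reporter is meant to tell microbiologists how strongly a bacterial gene switches on: more enzyme activity means more expression. When the stimulus is an oxidant, however, the response can read too low, probably because the oxidant damages the enzyme or hinders its production.

Yeast researchers face an error in the opposite direction. Mating pheromone can increase fluorescent reporter protein per cell whichever promoter drives it, for reasons still unknown, so an unregulated gene looks induced. In both cases, the stimulus alters the signal by a route that bypasses the process under study.

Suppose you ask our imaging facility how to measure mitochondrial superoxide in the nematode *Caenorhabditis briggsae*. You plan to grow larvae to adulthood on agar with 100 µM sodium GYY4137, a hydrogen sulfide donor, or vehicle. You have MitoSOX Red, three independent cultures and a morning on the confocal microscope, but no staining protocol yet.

We would start by asking whether your treatment can reach your reporter. The dye is your equivalent of the enzyme or fluorescent protein, and the donor is your stimulus. Should the donor disable the dye, you would record a fall in superoxide that never occurred. Unlike those proteins, though, your reporter is supplied from outside, so you can choose when it arrives.

On *C. elegans* plates, 100 µM sodium GYY4137 can quench 10 µM MitoSOX, leaving animals barely fluorescent. The evidence is limited, but we would suspect the same with your species. Before booking, prepare worm-free seeded plates with vehicle, donor, dye plus vehicle, and dye plus donor. Compare their fluorescence, then repeat in buffer with xanthine and xanthine oxidase to supply superoxide, since unoxidized dye is dim.

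For your pilot, keep dye out of the growth plates. Wash the animals three times in M9, stain in darkness on donor-free plates with 10 µM MitoSOX, and allow an hour on plain seeded plates before imaging.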